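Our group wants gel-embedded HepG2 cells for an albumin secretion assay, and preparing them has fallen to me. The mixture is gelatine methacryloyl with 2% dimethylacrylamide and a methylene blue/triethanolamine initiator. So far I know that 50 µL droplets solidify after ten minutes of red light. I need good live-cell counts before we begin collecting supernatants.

Solid droplets can still hold most of their dimethylacrylamide as free monomer, which harms warm cells much more than cold ones. Fast handling with warm rinses therefore won't suffice. I'll cure at 4 °C, wash twice at that temperature (ten minutes and 3 mL per droplet each time), and change the medium before incubating. Because cooling beforehand can stiffen such gels, I'll keep its duration constant and measure their modulus. The limited evidence concerns fibroblasts, so I'll check HepG2 cold tolerance and compare next-day survival with room-temperature droplets.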